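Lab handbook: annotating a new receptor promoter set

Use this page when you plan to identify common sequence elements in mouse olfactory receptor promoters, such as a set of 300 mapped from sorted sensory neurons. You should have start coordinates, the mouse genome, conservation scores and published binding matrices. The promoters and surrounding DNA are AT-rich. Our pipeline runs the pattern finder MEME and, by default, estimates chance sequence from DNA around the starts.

1. Extract 200 upstream bases per gene, remove near-duplicates, and withhold a subset. Confirmation on discovery sequences inflates significance.
2. Search with two backgrounds: a second-order Markov model from a few surrounding kilobases, and a model from genome-wide 1-kb promoters. Keep other settings identical. This matters most, because in these promoters MEME misses the real homeodomain motif with the first and finds homeodomain-like motifs with the second.
3. Mask the dominant GC-rich motif and TATA boxes, then rerun. Under the local background, this uncovers the homeodomain motif in the alternative finder MotifSampler, but not in MEME.
4. Scan for any still-missing known motifs with their matrices, since failed discovery does not show absence. Use composition-matched controls for these scans.
5. Repeat the genome-wide search on a few dinucleotide-preserving shuffles whenever it adds an AT-rich motif, in case that background favors meaningless words. Reject motifs that score equally well on shuffles.
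6. Test survivors for conservation, or compare withheld promoters with their own shuffles, to obtain independent evidence. Add only confirmed extras to the annotation.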